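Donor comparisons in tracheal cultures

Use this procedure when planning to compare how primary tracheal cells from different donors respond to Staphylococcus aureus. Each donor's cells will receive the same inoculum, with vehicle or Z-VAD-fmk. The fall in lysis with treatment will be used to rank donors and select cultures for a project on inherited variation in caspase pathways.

1. Name the score "Z-VAD-fmk-sensitive lysis". The drug also inhibits purified staphopain A, a bacterial protease that speeds tracheal cell death, so donor rankings might reflect more than caspases.
2. Keep that name when bacterial counts match, because counts do not measure protease activity.
3. Try depleting the suspected caspases in each shortlisted donor's cells, then infect without drug. Less death than in matched controls shows a requirement, which activation markers cannot.
4. Assign donors to the caspase-dependent group only on such independent evidence.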